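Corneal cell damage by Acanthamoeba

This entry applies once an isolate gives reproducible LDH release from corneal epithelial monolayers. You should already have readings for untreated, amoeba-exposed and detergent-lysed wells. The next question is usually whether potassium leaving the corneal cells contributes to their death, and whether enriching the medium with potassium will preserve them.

Sodium and choline salts can suppress amoebic killing too, masking potassium's advantage at high doses. Evidence comes from another amoeba, so check yours.

1. Test KCl, NaCl and choline chloride in doublings from about 1.5 to 50 mM added, because differences emerge below saturation. Extend the range if needed and tolerated.
2. Run potassium sulfate at half the molarity to test whether chloride matters.
3. Subtract amoeba-free release at each dose, since salt may alter background.
4. Fit half-inhibitory concentrations against added cation. Similar potassium values, reliably below both controls, support selectivity.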